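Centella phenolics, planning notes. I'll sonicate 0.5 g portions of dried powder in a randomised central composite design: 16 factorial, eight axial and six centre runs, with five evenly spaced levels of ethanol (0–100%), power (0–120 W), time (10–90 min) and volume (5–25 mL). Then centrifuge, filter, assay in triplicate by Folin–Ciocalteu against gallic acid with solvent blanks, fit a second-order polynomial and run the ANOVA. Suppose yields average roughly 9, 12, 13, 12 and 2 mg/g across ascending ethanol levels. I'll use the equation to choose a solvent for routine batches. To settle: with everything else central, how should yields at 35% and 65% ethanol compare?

Your extracts carry different amounts of ethanol into the assay, and solvent blanks cancel background but not changes in colour development. With the usual small aliquot diluted into aqueous reagent, though, that difference should be minor between 35% and 65%.

What fails to cancel is the influence of the two extremes. The 25% and 75% means each rest on eight runs, balanced for the other factors, and both are 12 mg/g. The 0% and 100% values each come from one extraction, however often you assay it. The fall to 2 mg/g is plausible, since neat ethanol swells dry tissue poorly, but a quadratic can only accommodate that cliff by shifting the whole curve.

Coding ethanol from −2 to +2, the linear coefficient is 2 × (2 − 9)/24, or −0.58, entirely from those two runs. The squared coefficient is roughly −1.7. Your equation will therefore predict about 12.7 mg/g at 35% and 12.0 at 65%, with a peak near 46%. It also predicts a gap of about 1.2 mg/g between 25% and 75%, where sixteen runs show none, so its preference for less ethanol is unsupported in the region you care about.

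Expect practically equal yields at 35% and 65%, roughly 12.5 to 13 mg/g each. The equation's 0.7 mg/g advantage for 35% is most likely a fitting artefact. Check lack of fit and see whether the slope vanishes without the two extremes, while still reporting them. Use about 50% for routine batches, or confirm 35% directly if saving ethanol matters.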